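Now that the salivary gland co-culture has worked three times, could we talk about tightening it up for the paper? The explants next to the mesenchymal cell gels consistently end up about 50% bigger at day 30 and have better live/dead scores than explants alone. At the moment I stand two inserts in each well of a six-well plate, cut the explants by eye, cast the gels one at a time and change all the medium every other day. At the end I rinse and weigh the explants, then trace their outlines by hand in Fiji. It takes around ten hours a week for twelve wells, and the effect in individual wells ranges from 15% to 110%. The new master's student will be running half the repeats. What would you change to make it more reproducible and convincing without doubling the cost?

I'd standardise starting size first, since cutting by eye probably drives much of that spread.

- Cut with a 1 mm biopsy punch, randomise explants within each gland and normalise to day 0 area.
- Cast gels from one cold master mix, fixing cell density and passage range.
- Give controls cell-free gels, to show that the cells matter.
- Verify separation before claiming growth or soluble signalling. Over weeks, mesenchymal cells may reach neighbouring standing inserts and coat explants, inflating size. This may not happen everywhere, so use GFP-expressing gel cells and check explants weekly and before rinsing. If they cross, try hanging inserts and recheck.
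- Photograph weekly and run a Fiji macro on coded images. Keep wet weight secondary, as it's noisy.
- Stain some explants for Ki67 and AQP5 to distinguish glandular growth from swelling.
- Keep the feeding schedule, since it works.

Do one run alongside the student from a written protocol, then each run both conditions. Count independent preparations as n, and use your three runs to plan how many you need.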